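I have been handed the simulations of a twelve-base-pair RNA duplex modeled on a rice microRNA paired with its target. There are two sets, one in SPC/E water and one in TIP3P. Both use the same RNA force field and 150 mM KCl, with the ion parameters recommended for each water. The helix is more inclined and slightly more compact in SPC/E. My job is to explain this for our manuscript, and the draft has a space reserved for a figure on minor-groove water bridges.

Before I make that figure, I need to list what changed. Each water came with its own potassium, so two things did. The K⁺ supplied for SPC/E tends to sit more in the major groove and on phosphates, where it could compact the helix by screening backbone repulsion. Having 150 mM in both boxes does not give me equal binding.

Could I just correlate bridges with inclination? No, because bridges might follow a shape that the ions caused. A flat response to extra salt would not help either. Inclination levels off once about two-thirds of the RNA charge is compensated, yet it still depends on the ion parameters. I have to exchange them.

1. I will add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, purely as diagnostic controls.
2. I will match box size and ion numbers across all four setups, since box size affects contact counts and excess salt can add about a degree.
3. I will start with a microsecond per run and use replicates to measure noise. I will average inclination over the central eight pairs and skip end-to-end distance, which fraying distorts.
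4. Writing I(water, ions), with S for SPC/E and T for TIP3P, I will calculate the ion effect as [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtracting it from I(S,S) − I(T,T) gives the water effect. If the two swaps disagree beyond noise, I will report an interaction.
5. I will count K⁺ by distance to the nearest RNA atom, cutting at the distribution's minima, near 3.5 and 6.3 Å. Then I will check whether binding and inclination both follow the ion set.

I expect ions to account for half or more, with some contribution from water. The evidence for that is thin, so until my controls finish, the draft will say only that ion parameters are the likely main cause. None of this will tell me which setup is more realistic.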